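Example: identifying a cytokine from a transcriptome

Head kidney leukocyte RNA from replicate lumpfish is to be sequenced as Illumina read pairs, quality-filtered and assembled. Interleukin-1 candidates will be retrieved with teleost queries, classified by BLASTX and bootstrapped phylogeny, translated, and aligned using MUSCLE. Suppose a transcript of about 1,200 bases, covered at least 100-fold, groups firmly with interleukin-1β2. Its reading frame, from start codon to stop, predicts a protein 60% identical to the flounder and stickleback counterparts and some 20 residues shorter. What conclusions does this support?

I'll start with what identifies this sequence. Interleukin-1 proteins diverge quickly, so 60% identity to flounder and stickleback is reasonable for a counterpart in another teleost. Firm phylogenetic grouping is stronger evidence than a best BLASTX hit, because it tests the sequence against related family members.

Could the shorter length be an artefact? A false stop codon or frameshift would have to enter the consensus, and with at least 100-fold coverage by filtered Illumina reads, random errors are very unlikely to do that. A misassembly dropping roughly 60 bases is possible in principle, but it should leave a junction poorly supported by reads, which sits badly with deep coverage throughout. Nothing here points to either problem.

I also wonder whether an incomplete 5′ end could make an internal methionine look like the start. The existing alignment would reveal that possibility, since the whole deficit would lie at the amino terminus, and an upstream in-frame stop would rule it out. A transcript of 1,200 bases has room for a typical interleukin-1β coding region of roughly 750–800 bases plus untranslated sequence. Moreover, a 20-residue difference is ordinary among proteins already differing at 40% of their positions, particularly with a variable precursor region. I don't need an error to explain it.

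I would conclude that lumpfish head kidney leukocytes express an interleukin-1β2 orthologue, with an apparently complete coding sequence predicting a protein about 20 residues shorter than its flounder and stickleback counterparts. That difference is most likely real. The sequence alone does not establish how the protein is processed, whether it is secreted, or whether the shorter length affects its activity.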